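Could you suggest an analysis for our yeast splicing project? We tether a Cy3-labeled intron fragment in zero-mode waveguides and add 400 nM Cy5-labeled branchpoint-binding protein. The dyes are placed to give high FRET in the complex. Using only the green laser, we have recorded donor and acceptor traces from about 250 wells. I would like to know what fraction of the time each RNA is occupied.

Base your calls on the donor dropping. Protein sticks to waveguide surfaces and adds acceptor signal, even with only the green laser, so a FRET efficiency cutoff would overstate occupancy. Stuck protein leaves the donor unchanged.

For each RNA, take the median of its upper donor plateau as D0. From the corrected acceptor and donor intensities, calculate A × (D − D0)² in every frame. Give each trace its own threshold between baseline and clear events, and count the fraction above it, excluding donor blinks and bleaching. Error rates are unmeasured, so confirm that events show opposing steps.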